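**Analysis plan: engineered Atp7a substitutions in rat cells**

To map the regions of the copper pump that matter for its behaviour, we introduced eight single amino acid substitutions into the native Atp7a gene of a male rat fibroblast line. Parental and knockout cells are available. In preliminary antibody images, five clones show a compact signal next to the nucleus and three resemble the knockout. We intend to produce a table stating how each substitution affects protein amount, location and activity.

Protein amount will be assigned by Western blot. Endogenous ATP7A is visible by microscopy mainly because it concentrates in the trans-Golgi network, so images alone could place a normally abundant but dispersed variant in the null category.

1. We will stain all clones and both controls with a Golgi marker after chelation with bathocuproine disulphonate and, separately, after copper loading. Golgi signal that disappears with copper will indicate regulated trafficking, and signal that persists will indicate trapping. Absence under both conditions will be recorded as unresolved.

2. We will blot every unresolved clone beside parental and knockout cells, using equal loads and unsaturated exposures. This is the deciding step. A normal band will indicate failure to concentrate in the Golgi. For an unstained clone with normal RNA, this is our provisional expectation.

3. Where the band is weak or absent, we will both quantify the transcript and sequence RT-PCR products spanning the edited exon. A substitution can cause exon skipping without lowering total RNA.

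4. Where protein is reduced despite normal RNA, we will compare cultures grown at 30 °C and 37 °C on the same blot. More protein at 30 °C will support a folding defect.

5. We will express each variant cDNA in yeast lacking the copper pump Ccc2, confirm expression and assess growth under iron limitation. Because cDNA bypasses splicing, rescue will not prove that the rat clone makes active protein.

The expectation of dispersal rests on few human lines, so each rat clone will be judged on its own blot. We will name vesicles or the plasma membrane as a variant's location only after fractionation or surface labelling. These rules will not be extended automatically to truncations or overexpressed constructs.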